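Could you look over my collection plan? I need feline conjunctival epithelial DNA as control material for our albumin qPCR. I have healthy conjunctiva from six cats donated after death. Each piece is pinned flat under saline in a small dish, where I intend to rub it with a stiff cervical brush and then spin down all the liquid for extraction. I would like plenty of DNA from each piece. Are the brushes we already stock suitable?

Brush the whole epithelial surface firmly, because detaching cells is what limits your yield. Your stock brushes are suitable.

Stiffness becomes a poor guide when a device must fit inside a cat's conjunctival sac, carry a scant sample away and give it up during extraction. In that setting, a small, soft flocked swab can recover several times more DNA than a cervical brush. Your tissue, however, lies open under liquid that you collect in full. The brush can reach all of it, and cells that fall off the bristles still end up in your tube.

Work across each piece in overlapping strokes, then twirl the brush in the saline to free clinging material. Transfer the liquid to a centrifuge tube, rinse the tissue, brush and dish with fresh saline, and add the rinse to the same tube. Pellet the cells and extract them as your kit directs. Measure the DNA, confirm that albumin amplifies, and freeze the stock in aliquots. You do not need to compare devices for this job.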